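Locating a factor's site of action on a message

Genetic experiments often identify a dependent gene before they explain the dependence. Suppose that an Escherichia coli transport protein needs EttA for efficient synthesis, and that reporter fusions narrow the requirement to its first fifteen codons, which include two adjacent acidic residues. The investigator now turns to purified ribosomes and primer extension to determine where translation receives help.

The experiment should include a factor that cannot leave the ribosome. A simple comparison with and without EttA detects stable stalls, but acidic peptides may instead cause ribosomes to dissociate, leaving nothing to toeprint. The ATPase-deficient variant EttA-EQ2 can retain such complexes by lodging in the empty E site. It also arrests initiating ribosomes, although enough can pass into elongation to reveal an internal site.

Prepare the native template and one encoding asparagine or glutamine at the acidic positions. Treat each with buffer, active EttA and EttA-EQ2 in separate reactions, using 5 µM protein initially. Run initiation markers, ribosome-free controls and sequencing ladders alongside.

An internal band is motif-specific only when it is missing from the correspondingly treated control template. Its P-site codon lies about 15–16 nucleotides upstream. If it appears with buffer and clears with EttA, it represents a rescued stall. If it appears with the mutant but not buffer, it suggests an unstable complex.

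This interpretation has a narrow, qualitative evidence base. Confirm the site with reporter point mutations, and test dissociation separately by looking for released peptidyl-tRNA.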